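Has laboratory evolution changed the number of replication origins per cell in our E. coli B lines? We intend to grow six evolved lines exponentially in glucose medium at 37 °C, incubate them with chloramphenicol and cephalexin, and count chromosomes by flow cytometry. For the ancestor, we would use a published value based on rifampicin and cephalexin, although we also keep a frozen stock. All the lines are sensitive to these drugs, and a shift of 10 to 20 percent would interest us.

A runout histogram records the chromosomes that cells hold hours after the drugs go in. That number equals the origins present at sampling only if initiation and division stop promptly and every round under way finishes. For an undivided cell,

final chromosomes = starting origins + copies gained by later initiation − copies lost through abandoned rounds.

Every term is a whole number, so discrete peaks cannot show that the last two are zero. Averaging over cells gives M = O + b, where O is the true mean origin number and b is the net offset under that treatment. The proposed comparison is therefore

M(evolved) − M(ancestor) = true change + b(chloramphenicol) − b(rifampicin).

Those offsets need not cancel. In AS19 and MG1655, a single culture reads higher with chloramphenicol, by as much as a quarter or so. A similar gap in these lines could supply the entire evolutionary signal. Nor can we subtract a standard amount, since different laboratories obtain different answers when they compare the drugs.

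To isolate the offset, we make the true change zero by treating the same population both ways. Revive the ancestor, and grow two or three exponential cultures of it and of each line. Divide each between rifampicin at 300 µg/ml and chloramphenicol at 200 µg/ml, both with cephalexin at 36 µg/ml. Incubate for no less than four hours at 37 °C. Require distinct peaks and a qPCR origin-to-terminus ratio approaching one. Calculate M = Σ n × f(n), where f(n) is the fraction of cells with n chromosomes, and subtract within each pair.

If the differences lie within replicate variation, either drug is usable. Otherwise, every sample needs the same drug, which removes the drug swap from the equation, though an absolute value of O would still need independent verification.

We will therefore measure the ancestor alongside its descendants, use rifampicin provided that all seven complete runout in it, and state the drug with the results.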